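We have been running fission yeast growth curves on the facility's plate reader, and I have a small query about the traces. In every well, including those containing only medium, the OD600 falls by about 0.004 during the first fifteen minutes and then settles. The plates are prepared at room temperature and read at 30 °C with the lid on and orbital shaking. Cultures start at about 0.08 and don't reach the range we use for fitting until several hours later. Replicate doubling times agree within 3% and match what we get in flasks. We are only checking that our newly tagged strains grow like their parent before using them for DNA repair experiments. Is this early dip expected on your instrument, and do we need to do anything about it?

Yes, a small early dip like this is normal for plate readers, and you don't need to do anything about it. I can't speak for that particular instrument, but because it also happens in the medium-only wells, it isn't coming from your cells. The likeliest cause is the plate warming from room temperature to 30 °C, with a little mist clearing from the lid or small bubbles dispersing as shaking starts.

It won't affect your doubling times. The shift is only 0.004 and is over hours before your fitting window begins. Replicates that agree within 3% and match your flasks are good evidence that the assay is working.

Keep fitting as you are. For background subtraction, use the medium-only wells at each time point, or their average once they have settled, rather than the very first reading. If you'd like tidier traces for a figure, you can let the plate sit in the reader for 15 to 20 minutes before starting, but there is no reason to repeat any runs.

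For the strain comparison, run the parent on the same plate and use two or three independent cultures of each strain. If the doubling times match within your usual scatter, you can say that they grow normally.

Since these strains are for DNA repair work, the one extra check I'd make is a spot assay, because a tag can impair a repair protein without slowing undamaged growth. Spot fivefold or tenfold dilutions of the tagged strains, the parent and, if you have it, the corresponding deletion on YES containing a relevant agent. Typical starting points are 0.005 to 0.01% MMS, 5 µM camptothecin or 5 mM hydroxyurea. If they look like the parent after three or four days at 30 °C, go ahead with your experiments.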